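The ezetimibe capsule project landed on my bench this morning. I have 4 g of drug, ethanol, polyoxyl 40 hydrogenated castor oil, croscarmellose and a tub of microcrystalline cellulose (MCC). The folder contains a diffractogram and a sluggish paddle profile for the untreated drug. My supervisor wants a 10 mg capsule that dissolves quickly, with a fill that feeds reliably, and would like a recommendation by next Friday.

My instinct is to put everything in one mortar, but evaporating the ethanol with MCC present can push release either way relative to a dry blend. For this drug I should expect to lose about half the early release, with little hope of recovering it through more surfactant. Solubility and crystallinity could both look excellent regardless.

So the MCC waits. I will take up 1 g of drug and 0.5 g of surfactant in minimal ethanol and knead that into 2.5 g of croscarmellose. After a day at 40 °C, I will keep the 0.3–0.85 mm granules and fold in dry MCC, probably 10 g. I want Carr's index, 100 × (tapped density − bulk density) / tapped density, around 20% or lower.

The evidence is narrow and inconsistent between labs, so I need to see this myself. I will also make a dry blend and a one-mortar batch of matching composition and sieve cut. All three get triplicate paddle runs at 50 rpm in pH 4.5 buffer with 0.45% sodium lauryl sulfate. The ten-minute samples will decide my recommendation.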